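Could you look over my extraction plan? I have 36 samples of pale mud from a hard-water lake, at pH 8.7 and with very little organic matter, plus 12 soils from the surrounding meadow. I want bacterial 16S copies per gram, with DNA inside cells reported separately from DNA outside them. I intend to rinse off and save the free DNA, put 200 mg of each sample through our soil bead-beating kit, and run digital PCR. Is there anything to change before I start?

Yes, reconsider what goes into the bead tube. Even 200 mg of solids can cost more DNA than their attached cells supply, possibly by binding released DNA or shielding cells. Separating cells first can raise yield severalfold. Returning the solids tends to help with soil, compost and sludge, but in mud like yours it can leave recovery below 1%.

Start the mud this way:

1. To 200 mg, add 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Mix gently for 5 minutes, chill, and mix for another 5.
2. Spin at 500×g for 10 minutes at 4 °C and save the supernatant.
3. Wash and spin twice more with 400 µL of buffer, pooling the supernatants.
4. Spin the pool at 10,000×g for 30 minutes at 4 °C. Purify extracellular DNA from the liquid without lysis.
5. Bead-beat only the cell pellet in kit lysis buffer.

For the meadow soil, use 5-minute washes in phosphate-buffered saline, first with 5 mM EDTA, then with 0.125% trypsin followed by its inhibitor. Keep the same spins, but lyse cells and solids together.

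Evidence for sediment is thin and labs disagree, so first run a replicated pilot on each material. Add about 10^7 copies each of distinguishable gram-positive cells, gram-negative cells and free DNA, and wait 15 minutes. With buffers held constant, extract the pellet, the solids, and both combined. Measure unique single-copy targets by digital PCR, diluting to check inhibition.

Percent recovery is 100 × copies per µL of eluate × elution volume ÷ copies added. Wherever the combination trails the pellet alone, omit the solids or extract them separately. Use these yields to set elution volumes and dilutions.

Finally, measure every spike in both DNA fractions to detect crossover, and compare native 16S yields and profiles, since fresh spikes probably detach more readily than residents.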